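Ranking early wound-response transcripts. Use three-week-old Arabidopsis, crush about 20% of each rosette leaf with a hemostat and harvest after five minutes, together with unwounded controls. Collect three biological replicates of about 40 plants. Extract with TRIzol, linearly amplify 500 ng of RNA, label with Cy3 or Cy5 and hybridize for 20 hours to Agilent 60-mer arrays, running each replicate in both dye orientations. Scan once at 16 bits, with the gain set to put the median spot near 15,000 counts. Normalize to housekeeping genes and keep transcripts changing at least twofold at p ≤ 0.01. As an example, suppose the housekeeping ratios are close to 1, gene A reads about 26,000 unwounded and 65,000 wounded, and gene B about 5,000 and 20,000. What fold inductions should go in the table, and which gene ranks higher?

Let's follow a transcript from leaf to scanner. Five minutes after crushing, it may still be accumulating, so we need prompt freezing to preserve that moment. It is then amplified, labelled and hybridized. Could those steps distort the ranking? Sequence-specific efficiencies largely cancel when we compare a gene with itself, and the dye swap handles dye bias, so they are unlikely to reverse a real gap between 2.5-fold and fourfold.

Next its dye is read by a 16-bit scanner, which stops at 65,535. With the median at 15,000, we have only about fourfold headroom for a typical spot. Gene A starts at 26,000, so it can never show much more than 2.5-fold, and its wounded reading of 65,000 is effectively at that ceiling. A true threefold or tenfold rise would look the same. Housekeeping ratios and dye swaps would still look fine, and A needs only a true signal above 104,000 to overtake B.

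We can enter about fourfold for B, but only "at least about 2.5-fold, saturated" for A, and we cannot yet rank them. We should rescan at lower gain, with A's pixels unsaturated in both channels, and recalculate, or measure both genes by RT-qPCR.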